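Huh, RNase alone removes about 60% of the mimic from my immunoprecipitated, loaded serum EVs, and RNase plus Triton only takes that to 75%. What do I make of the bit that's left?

The remaining 25% is most likely mimic that resists digestion for reasons other than a membrane, so I wouldn't count it as loaded. Only the 15 percentage points that Triton exposes look encapsulated, and that is about 0.7 cycles by qPCR, so it needs replicates.

My first suspect is mimic stuck to the beads, where it partly survives washing and RNase, or aggregated, especially if you electroporated. Next is incomplete digestion, since RNase A cuts duplexes poorly at physiological salt and chemical modifications can add resistance. Serum proteins could also shield it, or lysis may be incomplete.

To separate these, take mimic through your whole procedure with beads but no EVs (bare beads overestimate sticking), and also digest free mimic in the same Triton buffer. If free mimic survives, lower the salt or try Benzonase with 2 mM magnesium. If it survives only in the mock procedure, block the beads before they meet the mimic. For loading on beads, try 25 µg/mL poly(A) RNA for 5 minutes, left in, and check that the residue shrinks. If your RT uses poly(A) tailing, check compatibility or use BSA and tRNA. Also change tubes before lysis and, if electroporating, try 1 mM EDTA in the pulse buffer.

If both controls are clean, try 1% Triton for 15 minutes, with and without proteinase K, inactivating the protease before adding RNase. A further drop with protease points to protein shielding. Extract the whole reaction each time, because Triton releases cargo into the supernatant.

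If a residue persists, subtract it and report the detergent-sensitive fraction against a mock-loaded control.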